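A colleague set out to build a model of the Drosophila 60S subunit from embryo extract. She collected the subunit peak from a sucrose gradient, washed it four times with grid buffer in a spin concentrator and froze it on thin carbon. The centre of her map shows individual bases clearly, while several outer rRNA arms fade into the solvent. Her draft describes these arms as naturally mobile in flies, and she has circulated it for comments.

The claim of mobility is premature. Four washes will have stripped out nearly all the sucrose, which helps contrast but can leave isolated subunits clumped or frayed at the edges. Clear bases in the centre say little about the outer arms, and carbon does not guarantee their safety.

She should make another batch that keeps sucrose both in the concentrator and on the grid. One sixfold dilution should bring the fractions to 12% sucrose and 90–100 mM KCl, using (6 × target − pool)/5 for the diluent and maintaining magnesium. She can then concentrate to about 2 µM without washing, and dilute tenfold in grid buffer at the plunger to reach 1.2% sucrose.

The deciding step is to view both maps at about 6 Å with matched particle numbers. Restored arms would implicate the preparation, especially if they share a face that could touch an interface. Some may remain blurred because they really move. Support for this approach is slim and comes from human subunits, so she should also try neighbouring sucrose levels.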